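An immunologist would naturally assume that weaker T-cell responses to rapamycin-treated presenting cells mean poorer antigen processing. Yet responses also fall with peptide that needs no processing. Possibly the drug weakens the cells' general ability to stimulate, or carries over to the T cells.

A microscopist may similarly read fewer galectin-8 spots as less membrane damage. In macrophages given the calcium chelator BAPTA-AM, however, this marker simply fails to reach the lesions. In both cases the intervention disturbs the route by which the process becomes visible.

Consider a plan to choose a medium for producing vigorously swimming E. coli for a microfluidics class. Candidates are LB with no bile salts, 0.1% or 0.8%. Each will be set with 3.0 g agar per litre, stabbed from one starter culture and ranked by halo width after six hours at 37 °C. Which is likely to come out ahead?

The ingredient being judged is again in contact with the route to the readout, and can earn a score by altering it. Bile corresponds to the drugs, and the gel to the T-cell response or marker recruitment. A bile medium may well win, yet supply no better swimmers.

Bile salts can soften 0.3% agar at either dose, which probably lets cells spread more easily. The evidence is qualitative, and no correction factor exists. Unlike the immunologist's peptide, a non-motile control may reveal nothing, because it can stay put in either gel.

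Rank the media by filming cells grown and kept in each broth, scoring speed and motile fraction. Washing the cultures and inoculating identical bile-free plates also removes the gel difference, but measure early, and remember that a tie may mean only that the response faded after washing.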